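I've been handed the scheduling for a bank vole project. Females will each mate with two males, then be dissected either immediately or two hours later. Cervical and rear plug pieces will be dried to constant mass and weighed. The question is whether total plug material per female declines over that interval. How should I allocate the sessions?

Differences in moisture would be the first worry, but drying removes them.

I do have fragments from two sources, and merged deposits needn't break where they met. In bank voles, the cervical piece can include some of the second male's plug, so assigning by position shifts mass from him to his rival.

That only causes an error if I credit pieces to males, though. Our outcome is the sum per female, which is identical wherever the break falls and whoever supplied each side. Mixing may well occur without touching the answer.

I'll book just the double matings, randomise females between the two times, and run both groups on each testing day. Then I'll weigh all the pieces as planned and analyse one total per female.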